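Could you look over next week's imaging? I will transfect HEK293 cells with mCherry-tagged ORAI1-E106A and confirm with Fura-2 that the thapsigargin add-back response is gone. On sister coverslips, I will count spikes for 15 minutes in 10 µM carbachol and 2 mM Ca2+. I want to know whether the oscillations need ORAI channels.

Add-back traces come from entry after full store depletion, whereas carbachol spikes come from repeated store release supported by entry. In HEK293 cells, E106A flattens the add-back yet only partly inhibits spiking, so surviving spikes cannot establish ORAI independence.

Run your carbachol recordings on control and mCherry-positive cells, each with and without 5 µM Gd3+. Require an initial spike in every group, sustained oscillations in untreated controls and rundown in treated controls. If Gd3+ reduces the mutant's late spikes, report partial block. Call it complete only if the mutant alone runs down like Gd3+-treated controls and Gd3+ adds nothing.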